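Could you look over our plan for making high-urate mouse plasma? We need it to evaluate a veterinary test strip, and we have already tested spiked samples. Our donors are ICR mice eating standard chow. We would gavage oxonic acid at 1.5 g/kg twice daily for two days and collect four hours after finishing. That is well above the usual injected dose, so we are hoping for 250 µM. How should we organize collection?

Start with a small saline-controlled pilot, measuring urate by a reference assay about one, two, four and eight hours after dosing. Injected doses are a poor guide here, and your planned harvest may yield essentially normal plasma.

Adding 1.5 g/kg inosine per dose gives only around 120 µM, so keep spiking for your highest concentrations. Oxonate alone can raise urate in Kunming mice at 250 mg/kg orally each day for a week, but with kidney damage. Experience differs between labs, so schedule bulk collection only after confirming your own yield.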